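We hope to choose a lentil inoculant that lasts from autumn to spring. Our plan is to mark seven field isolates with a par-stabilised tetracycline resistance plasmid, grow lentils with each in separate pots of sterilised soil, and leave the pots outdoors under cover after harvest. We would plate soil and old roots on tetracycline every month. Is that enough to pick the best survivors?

Not yet, because survivors without the plasmid would be scored as dead. Some wild bean rhizobia lose a par-stabilised plasmid without selection, and yours might too. Grow each isolate for about 20 generations without tetracycline, plate nonselectively and patch about 100 colonies onto tetracycline. Wherever pot counts decline, also patch colonies of that isolate recovered from roots and soil without antibiotic. Accept the survival curves if retention is near 100%. Otherwise they are lower bounds, so try a validated chromosomal marker or strain-specific colony PCR before dropping that isolate.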